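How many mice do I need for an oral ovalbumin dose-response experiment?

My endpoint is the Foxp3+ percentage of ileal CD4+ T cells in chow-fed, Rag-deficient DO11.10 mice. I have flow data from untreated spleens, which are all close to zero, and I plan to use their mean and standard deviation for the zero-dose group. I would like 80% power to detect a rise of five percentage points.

First run an untreated ileal pilot on each diet you will use, and calculate sample size from that variance. Spleen values could leave you badly underpowered. Although these mice have essentially no thymic and few splenic Tregs, their gut percentage can top the wild-type 10–30% without any ovalbumin. Purified diet lowers this background without removing it. You cannot assign these cells an origin afterward by Helios, Neuropilin-1 or DNA demethylation, because they resemble thymic Tregs. Not every lab sees this, so let your pilot decide.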